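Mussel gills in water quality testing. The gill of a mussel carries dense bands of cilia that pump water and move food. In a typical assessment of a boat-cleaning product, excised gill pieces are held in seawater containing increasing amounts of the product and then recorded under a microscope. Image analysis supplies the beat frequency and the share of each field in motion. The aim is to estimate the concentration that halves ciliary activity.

Before estimating that concentration, separate living pieces from destroyed ones using evidence that does not come from the camera. Requiring a minimum share of motion seems sufficient, but that share and the frequency are extracted from the same intensity changes. Both may stay high, or climb again, as tissue dies, possibly because shed cells keep moving. The product then appears safer than it is.

Collect the bathing water for an enzyme leakage assay, film, rinse, and measure resazurin reduction in each piece. Preserve some for sectioning. Percent viability is 100 × (piece − blank)/(control − blank), with size-matched vehicle controls from the same mussel and run.

A piece with low viability plus leakage or epithelial loss enters neither curve. Show it with a separate symbol and count it as cytotoxic. A living piece with little motion stays in the area curve, since it shows real impairment.

This approach rests on limited evidence from human airway cultures. Confirm that the assays work in gill, and compare a trial cutoff of 50% with pilot sections before adopting it. If too few concentrations remain, report the highest without an effect and the lowest with one.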